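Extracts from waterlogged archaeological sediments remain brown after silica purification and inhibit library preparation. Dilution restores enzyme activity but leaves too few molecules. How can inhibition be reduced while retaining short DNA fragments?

The likeliest culprits are humic substances, which co-purify with DNA on silica. I'd remove them before binding and use single-stranded library preparation, which recovers more short molecules and makes modest dilution affordable.

1. For existing extracts, try a Zymo OneStep PCR Inhibitor Removal column, checking recovery on an aliquot first. Alternatively, rebind to silica in a Dabney-type guanidine and isopropanol buffer and wash two or three times. Avoid standard SPRI cleanups, which lose short fragments.
2. For new extractions, reduce input to about 50 to 100 mg per column and try the cold spin method of Murchie and colleagues. Mix the lysate with binding buffer, centrifuge at 4 °C overnight and bind only the supernatant. Soil kit inhibitor precipitation solutions also work, but can cost considerable DNA.
3. If extracts turn clear but still inhibit, suspect guanidine or ethanol carryover and add a wash and a dry spin. If they are rusty, suspect iron and add EDTA before repurifying.

Compare treatments on two or three extracts, with blanks. Spike a known 40 to 50 base oligo before cleanup to measure loss, and a different one into the library reaction to measure inhibition. Choose by qPCR library yield per milligram of sediment, since colour is an unreliable guide.

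If inhibition persists, add BSA at about 0.4 mg/ml, build several libraries at the mildest dilution that works and pool them.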